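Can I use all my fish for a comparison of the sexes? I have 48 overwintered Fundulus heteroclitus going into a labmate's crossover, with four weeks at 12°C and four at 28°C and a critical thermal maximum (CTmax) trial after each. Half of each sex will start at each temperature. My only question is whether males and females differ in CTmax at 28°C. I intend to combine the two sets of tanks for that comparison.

Yes, combine them. The time to worry about this design is when your answer uses a cold measurement taken after warm acclimation and testing. Killifish that go through 28°C first have a CTmax about a degree higher at 12°C than those that begin there, even with four weeks to adjust. Pooling then mixes schedule into the cold values and into any warm-minus-cold score.

Your comparison uses only the measurements at 28°C, where the two orders give no discernible difference in CTmax. The affected values never enter your calculation. Dropping half the fish would cost precision, and asking your labmate for a longer cold period would add weeks without helping your question.

Take each fish's single 28°C value, whether it comes from the first period or the second. Estimate the male-minus-female difference and its confidence interval, allowing for shared tanks as you ordinarily would. The sexes are already balanced across the two schedules, so leave the design alone and analyse all 48 fish together.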